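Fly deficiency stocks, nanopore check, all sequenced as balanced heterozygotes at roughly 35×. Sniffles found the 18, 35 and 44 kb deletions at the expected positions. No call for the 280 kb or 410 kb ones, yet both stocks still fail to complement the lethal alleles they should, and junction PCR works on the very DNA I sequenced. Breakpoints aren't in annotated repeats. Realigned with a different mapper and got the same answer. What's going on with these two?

Your deletions are almost certainly there, and my bet is that Sniffles is filtering them out. Sniffles2 applies an extra coverage test to deletions longer than about 50 kb, requiring central depth to fall below about 0.66 of the flanking depth in version 2.2. A heterozygote only drops to half, so uneven coverage can make a real deletion fail. That fits the split between 44 and 280 kb, and explains why changing mapper made no difference.

Rerun with --no-qc and look around the expected breakpoints for any record, including BNDs. If the deletions appear, typically flagged COV_CHANGE, rerun normally with --long-del-coverage 1.5, or with --long-del-length above their size, say 1000000. Both are permissive and may admit false calls, so accept a new deletion only if its ends match the depth drop and junction reads. Check the option names in your version's help, and make sure no downstream script imposes a maximum size.

If they don't appear, open both ends in IGV with supplementary alignments linked. Expect roughly 15 junction reads and depth falling from about 35× to 17× in between. Clipped reads that don't join directly could mean transposon sequence at the junction, common in engineered deficiencies and absent from the reference annotation. BLAST the clipped portions to find out. If depth doesn't fall, look for a covering duplication or a more complex rearrangement.

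For a stock check, junction reads and halved depth in 5 to 10 kb mosdepth windows are enough alongside your PCR and complementation results. If you need a VCF entry and Sniffles still gives none, try cuteSV with its maximum size lifted.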